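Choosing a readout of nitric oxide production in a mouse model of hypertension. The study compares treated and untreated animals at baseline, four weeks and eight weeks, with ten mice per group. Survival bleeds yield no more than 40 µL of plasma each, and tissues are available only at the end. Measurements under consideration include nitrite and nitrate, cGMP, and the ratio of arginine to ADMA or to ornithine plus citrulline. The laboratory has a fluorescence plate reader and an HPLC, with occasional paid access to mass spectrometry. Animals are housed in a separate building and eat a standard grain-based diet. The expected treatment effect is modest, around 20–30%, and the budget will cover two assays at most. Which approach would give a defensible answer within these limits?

I would measure plasma nitrite and nitrate at all three times, and aortic cGMP at the end. Together they cover NO metabolites and vascular signaling. The arginine ratios describe substrate supply or inhibition, so they cannot establish production. They can also read falsely low if blood waits, even on ice, because arginase converts arginine to ornithine in the tube.

Grain-based chow supplies enough nitrate to hide your effect. Switch to a purified low-nitrate diet and purified water two weeks before baseline, and fast for four hours before each bleed. Take a centrifuge and dry ice to the animal building, because nitrite disappears from whole blood within minutes, and spin immediately.

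Use the diaminonaphthalene fluorescence assay, with nitrate reductase for the total, on about 20 µL of plasma, diluted and passed through a prerinsed 10 kDa filter. The plate reader should handle the total, but nitrite alone is better measured by HPLC with fluorescence detection. Include tube and filter blanks.

Snap-freeze aortas at a fixed interval after death, extract in 0.1 M HCl, and use an acetylated cGMP ELISA normalized to protein. Natriuretic peptides also raise cGMP, which matters if treatment affects them.

Ten per group gives 80% power for a 25% difference only if CVs are below about 19%, so pilot the assay and adjust for baseline. If plasma proves too noisy, substitute urinary nitrate normalized to creatinine. If the diet cannot change, make aortic cGMP primary and pair it with a phospho-VASP Ser239 blot.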